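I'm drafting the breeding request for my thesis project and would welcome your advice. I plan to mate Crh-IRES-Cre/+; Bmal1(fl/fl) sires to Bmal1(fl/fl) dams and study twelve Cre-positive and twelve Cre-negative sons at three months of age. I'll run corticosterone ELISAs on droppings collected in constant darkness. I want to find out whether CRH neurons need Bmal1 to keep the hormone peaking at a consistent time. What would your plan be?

Request a small staining cohort first. Your cross gives at most one Cre copy, which in floxed males leaves BMAL1 in paraventricular CRH neurons. You could see steady peaks simply because the protein is still there. Two copies remove it, scatter the peaks and cut amplitude by about half. Not every lab gets the same result, so test your stock.

Intercross your carriers and genotype for both wild-type and knock-in Crh. Co-stain CRH and BMAL1 in sons with zero, one and two copies. Intraventricular colchicine 24 hours beforehand reveals the cell bodies. Perfuse everyone at CT 6, then compare the fraction of CRH neurons retaining BMAL1. Neighboring cells and the suprachiasmatic nucleus should stay positive.

In the hormone cohort, find each mouse's daily peak and amplitude, since averaging makes scattered peaks look flat.

If one copy clears the protein, submit your original request. If it takes two, request homozygous knockouts and Crh(Cre/Cre) males without floxed Bmal1, enough to judge whether the knock-in itself disturbs rhythms. If it does, or neither genotype deletes, use a different deletion approach.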